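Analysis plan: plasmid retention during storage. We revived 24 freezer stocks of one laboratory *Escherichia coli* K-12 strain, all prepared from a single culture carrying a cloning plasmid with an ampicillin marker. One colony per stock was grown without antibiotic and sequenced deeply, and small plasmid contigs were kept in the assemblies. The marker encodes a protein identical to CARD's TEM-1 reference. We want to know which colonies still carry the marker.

We will run RGI with default settings and score TEM-1 from its Perfect and Strict hits. Adding Loose hits, filtering by identity and coverage, and consulting a second tool matter when a gene may differ from CARD's reference, since even a full-length floR at 99% identity can miss its bitscore cutoff. Our marker matches the reference exactly, so an intact copy will score Perfect and the cutoff cannot hide it. Colonies without a hit will be recorded as "not detected", with the RGI and CARD versions and settings.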